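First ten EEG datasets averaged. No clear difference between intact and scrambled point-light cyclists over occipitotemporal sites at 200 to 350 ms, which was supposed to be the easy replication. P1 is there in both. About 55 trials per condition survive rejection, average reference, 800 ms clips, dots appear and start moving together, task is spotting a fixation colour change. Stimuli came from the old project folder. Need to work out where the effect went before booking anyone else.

I'd suspect the stimuli first, then the onset, then the task. A P1 in both conditions suggests the triggers and recording are broadly working, and 55 trials is reasonable.

Play the actual files through the experiment script to a few naive colleagues and ask what they see. A cyclist without a bicycle has a nearly static upper body and may not look like a person. Also find out what "scrambled" meant in the old project, because timing shifts can leave the body shape largely intact. If both versions look human, or neither does, regenerate them with a clear side view and a spatial scramble matched for size and local motion. Check the event codes against the logs too, since mixed labels would erase any difference.

If the clips pass, the likeliest problem is that the dots appear and move together. That evokes a large onset response in both conditions, while recognition may come later and vary across trials. Show the first frame for a jittered 500 to 800 ms, then time-lock to motion onset, bearing in mind that the static frame may itself reveal some form. The colour task also draws attention away from the figure, which can weaken the effect. A one-back task on the clips fixes that, with response trials excluded.

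In the existing data, plot each person's difference wave across the whole clip at P7/P8 and PO7/PO8, keeping hemispheres separate because the effect is often stronger on the right. A late difference would suggest slow recognition, though that is exploratory. If the confidence interval in your planned window still includes the expected effect, ten people may simply be too few.

Before reopening bookings, pilot three or four colleagues with the static lead-in, the new task and about 100 trials per condition, adding an intact and scrambled walker. If only the walker works, the cyclists are the problem. If neither does, audit the analysis pipeline.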